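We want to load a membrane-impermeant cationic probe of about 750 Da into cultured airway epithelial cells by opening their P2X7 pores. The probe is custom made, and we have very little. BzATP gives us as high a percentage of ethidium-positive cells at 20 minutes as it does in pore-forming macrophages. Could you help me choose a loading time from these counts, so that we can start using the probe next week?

Before spending any probe, find out whether these cells admit anything near its size. Your loading scheme assumes a canonical pore, yet macrophage-like ethidium counts can occur in cells that keep larger cations out. A final count also cannot tell you when entry starts.

Use TO-PRO-3 as a larger test dye, with ethidium in neighboring wells. Expose airway cells and macrophages to vehicle, BzATP, and BzATP with a selective P2X7 antagonist. Image at intervals of a few seconds for 20 minutes or more, at 37°C with pH controlled. Among attached cells, note when each exceeds its dye's vehicle mean plus three standard deviations.

If both dyes enter in an antagonist-sensitive way, base a small probe pilot on the TO-PRO-3 timing. That pilot is still necessary because charge matters as well as size.

If the macrophages admit both but airway cells take only ethidium, test stronger or longer stimulation. Should TO-PRO-3 still stay out, choose another delivery method. If even the macrophages exclude it, repair the assay before deciding.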